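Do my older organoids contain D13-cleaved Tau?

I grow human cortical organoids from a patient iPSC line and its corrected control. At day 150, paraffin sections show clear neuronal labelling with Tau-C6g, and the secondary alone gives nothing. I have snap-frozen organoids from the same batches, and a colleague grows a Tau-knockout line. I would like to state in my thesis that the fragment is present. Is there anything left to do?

**Best answer:** Yes, you should test the frozen organoids on a denaturing immunoblot. Tau-C6g can give convincing neuronal staining in paraffin mouse brain where its epitope does not exist, and its staining of Alzheimer tissue can survive preadsorption. A secondary-only slide cannot catch this. Little is known beyond one staining protocol, so organoids need their own validation.

1. Lyse patient, corrected and age-matched knockout organoids in RIPA containing protease and phosphatase inhibitors.
2. Generate the authentic fragment by treating about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C. Take one-hour and four-hour digests, and keep an enzyme-free control.
3. Find out whether the antibody can see the cut in Tau from your own material. Hold some Tau-containing lysate at 95°C for five minutes and centrifuge, which leaves Tau in solution and clears out native caspases. Precipitate the supernatant with acetone, take it up in caspase buffer and digest 100 µg as above.
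4. Load all controls on an SDS gel next to roughly 20 µg of each lysate. After transfer, incubate with Tau-C6g overnight at 4°C, at a dilution that picks up the cut recombinant protein and leaves the intact one blank.
5. On sister membranes, detect total Tau and the Tau12 epitope (residues 9–18). If digestion removes the latter and spares the former, that supports N-terminal cleavage.

You can claim the fragment if your organoids give a band at Tau's size that neither the knockout nor intact recombinant Tau gives. Without a band, write "inconclusive", above all if step 3 also gives none. Tau-C6g can miss tissue-derived Tau that has been cut. Masking by post-translational modifications might be the reason, but that is untested.

Describe the sections as "Tau-C6g immunoreactivity" unless knockout sections prove blank and preadsorption with cleaved Tau eliminates the signal.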